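Calcium precipitation is meant to collect alginate from a seaweed extract so that it can be weighed. With mild extracts, it brings down plenty of other material too, including fucose-rich polysaccharide. The balance cannot tell these apart, and the yield is overstated unless the pellet's sugars are analysed.

The idea to learn is that naming a total after one component makes that component look larger, especially when its true share is small.

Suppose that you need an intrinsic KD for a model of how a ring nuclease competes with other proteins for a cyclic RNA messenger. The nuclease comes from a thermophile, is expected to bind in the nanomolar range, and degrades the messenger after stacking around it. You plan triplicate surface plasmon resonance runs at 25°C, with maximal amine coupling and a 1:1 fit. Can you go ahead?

Look for the total that is being given a single name.

| Part | Seaweed | Sensor chip |
|---|---|---|
| Total measured | Pellet mass | Rate of ligand loss |
| Name given | Alginate | Dissociation |
| Also included | Other solids | Probably cleavage by assembled neighbours |
| Overestimate | Yield | Off-rate, and hence KD |

A tight binder dissociates slowly, so even sluggish cutting can dominate the loss. Your model would then give the nuclease too weak a grip.

Revise the plan first. Dense coupling can make binding appear roughly fiftyfold weaker, without evident tightening from stacking. This comes from a single enzyme and is no correction factor. Make about six surfaces using 1 µM down to 30 nM protein, and test native messenger and a non-cleavable analogue on all of them. The native KD should fall to a plateau that matches the analogue's steady value. Use that plateau, or report an upper bound if the signal runs out first.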